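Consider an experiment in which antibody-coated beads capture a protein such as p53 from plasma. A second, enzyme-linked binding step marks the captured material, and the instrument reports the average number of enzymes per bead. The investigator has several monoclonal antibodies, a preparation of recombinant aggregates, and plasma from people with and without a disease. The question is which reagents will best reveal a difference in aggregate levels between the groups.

A sandwich signal comes from every species that can bind both antibodies at once. Below saturation, write it approximately as

S = B + mM + nN + aA,

where B is the blank, M, N and A are the concentrations of monomers, native oligomers and aggregates, and the lowercase letters are their responses.

Using one antibody twice makes m nearly zero, because capture occupies the monomer's only epitope. Dimers and tetramers have spare copies, so n remains substantial. The blank-subtracted ratio of cases to controls becomes

R = (nN + aA_case)/(nN + aA_control).

When nN dominates, R approaches one. Recombinant aggregates mainly measure a, so choosing the brightest pair on them ignores the term that spoils separation.

To shrink n, capture through an always accessible epitope and detect one exposed only by unfolding. For p53, that means DO-1 capture and PAb240 detection. Compare both detectors on at least ten cases and ten identically collected controls, and choose the one giving separation with controls near B, even if a falls.

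Unfolded monomers can now contribute, so confirm aggregates by imaging. For other oligomeric proteins, this prediction still needs testing.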